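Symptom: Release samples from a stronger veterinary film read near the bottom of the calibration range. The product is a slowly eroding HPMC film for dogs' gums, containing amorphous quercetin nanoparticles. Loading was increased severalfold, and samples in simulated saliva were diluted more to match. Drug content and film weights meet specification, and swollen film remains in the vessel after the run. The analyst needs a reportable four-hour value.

The low reading may be real. Raising the loading in a lasting gel can reduce the absolute amount released, probably because dissolved drug precipitates within it. Support comes from a different drug, so verify this for quercetin.

1. Repeat with minimal dilution, lower standards and the weaker film as a control. Estimate concentration as assayed payload × area × fraction released ÷ volume, allowing for just a few percent release.

2. Overlay the curves as percentages and as mass per area. Do not reject a run because the stronger film released less.

3. Confirm that quercetin is stable in the medium and that total dose per volume is below its measured solubility.

4. Assay the remaining gel for retained drug and look for crystals by X-ray diffraction.

5. If the loss is confirmed, recast in a faster-disintegrating matrix, such as hydroxypropyl starch, and measure disintegration and release again. Leave plasticizer changes and small polymer additions until later, even if they benefited the weaker film.

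6. Check the replacement's content uniformity and crystallinity after storage.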